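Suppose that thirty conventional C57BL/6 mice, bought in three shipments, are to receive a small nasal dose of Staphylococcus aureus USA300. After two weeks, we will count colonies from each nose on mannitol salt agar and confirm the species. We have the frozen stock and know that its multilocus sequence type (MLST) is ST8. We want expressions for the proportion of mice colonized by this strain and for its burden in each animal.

Begin with what reaches the plate. A nose contains I colony-forming units descended from the inoculum and R from any S. aureus that the mouse already carried. Both grow, so the measured total is T = I + R.

A positive culture establishes only that T exceeds zero. If residents exclude the incoming strain, I = 0 and T = R. Every mouse can then appear colonized although every inoculation failed.

We therefore need a test that distinguishes I from R, and this requirement matters most. MLST reads seven conserved genes, and residents can also be ST8, so it may assign all of T to the inoculum. Instead, sequence the more variable spa repeat region in recovered colonies and the stock. A different type indicates another strain.

A match is informative to the extent that residents would have differed. Hence, take nonlethal nasal and fecal cultures from all three shipments before dosing, and save and type the isolates. If residents share the stock's spa type, or baseline status is unknown, use whole-genome comparison or a validated strain-specific marker.

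Because R may suppress I, failure in carriers does not predict failure in noncarriers. Exclude carrier cages, or house and analyze them apart. Because screening can miss R, keep separately caged shams from each shipment and check that they stay negative. Mismatches clustered by cage or shipment also suggest earlier carriage.

Now let f = I/T. One random colony misses the inoculum with probability 1 − f, so n colonies miss it with probability (1 − f)^n. A miss rate of at most 5% requires n ≥ ln(0.05)/ln(1 − f), giving fourteen colonies for f = 0.2. Rarer cells can be sought on a selective medium verified to suppress residents.

If k colonies match, estimate I as T × k/n. The colonized proportion is the number of mice with confirmed inoculum divided by the number inoculated.

Evidence for same-type residents comes from one facility, and exclusion was inferred, so only your own screening can show how much R matters locally.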